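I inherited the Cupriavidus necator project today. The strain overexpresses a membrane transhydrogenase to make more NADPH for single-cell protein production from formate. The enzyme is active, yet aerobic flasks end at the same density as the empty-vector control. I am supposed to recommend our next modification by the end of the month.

The natural move is to cross off NADPH and work on carbon fixation. But formate inhibits respiration, and extra NADPH might add enough reactive oxygen species (ROS) to erase a real gain. Our activity assay would never show that cost.

I need both strains with and without an antioxidant, three clones each, passaged to exhaust stored carbon. I'll start with butylated hydroxytoluene at 10 mg/L, using less if it inhibits the control, and put equal acetone in every flask.

From final biomass I'll calculate I = (treated engineered/treated control)/(untreated engineered/untreated control). I'll believe in a hidden benefit only if the interval for ln I clears zero and the protected engineered strain wins. Equal improvement would just mean both were stressed.

The evidence comes from one yeast lineage, and findings elsewhere conflict, so I must measure ROS in these bacteria myself. If it stays high, I haven't tested the idea. If it was never raised, or drops without better growth, carbon fixation moves back up my list.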